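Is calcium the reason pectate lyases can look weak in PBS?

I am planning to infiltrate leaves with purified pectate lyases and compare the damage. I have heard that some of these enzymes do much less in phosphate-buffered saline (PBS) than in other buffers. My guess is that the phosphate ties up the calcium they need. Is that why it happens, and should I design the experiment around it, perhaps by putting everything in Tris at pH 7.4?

Plan around the effect, but do not bet on that cause. Some His-tagged nematode pectate lyases made in *E. coli* do damage *Nicotiana benthamiana* more in a buffer near their own optimum than in PBS. For one, the difference is between maceration in hours at pH 3.8 and faint yellowing after a week. With other enzymes or hosts, it is something to check.

Your calcium idea is possible, but the likely explanation is pH, since optima can run from roughly 4 to 9 within a single species. The two causes have not been separated. Tris at pH 7.4 removes the phosphate while leaving an acidic enzyme far from its optimum.

You can cover both at once. Assay each enzyme on polygalacturonic acid with calcium from pH 3.8 to 10, reading absorbance at 235 nm against matching blanks. Dialyze it into a phosphate-free buffer near its peak, and infiltrate at 0.3 to 0.5 mg/mL next to that buffer alone. Give each of your enzymes its own buffer, and name that buffer with every result.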